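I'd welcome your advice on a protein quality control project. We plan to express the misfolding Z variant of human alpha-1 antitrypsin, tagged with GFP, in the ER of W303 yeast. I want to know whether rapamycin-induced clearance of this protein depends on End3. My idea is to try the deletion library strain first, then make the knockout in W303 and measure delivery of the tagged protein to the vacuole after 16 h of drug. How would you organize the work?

Start with the new knockouts, because success with the library strain won't tell you whether they can last 16 h. In S288c-derived backgrounds, fresh end3Δ cells are so damaged by then that dead cells prevent analysis, while the library strain looks far better. The evidence is qualitative and covers one library strain. An acquired suppressor would explain it, but hasn't been demonstrated. W303 expressing your cargo is an open question, which this pilot will settle.

1. Check the library strain by PCR, and throw it out if END3 is still present.
2. Make two independent knockouts in W303 and two in the library's BY parent. Compare their high-temperature growth with that of the parents and the library strain. If both BY remakes are sensitive and the library strain is resistant, stop using it as your guide.
3. With the cargo expressed, count dead cells after 3 and 16 h in 200 ng/mL rapamycin. This is the deciding measurement, since dying cells could look like cells that cannot clear antitrypsin. Do it before investing in degrons.
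4. If the knockouts die, put auxin degrons on End3 and Pan1 in a TIR1-expressing strain. Pretreat with 250 μM IAA for 90 min, add rapamycin and score Atg40-Atg11 colocalization at 3 h. Use colors that don't clash with your cargo. Include vehicle, pre-rapamycin and IAA-treated wild-type controls.
5. Trust the result only if the controls show increased colocalization and the depleted cells are alive. You will be measuring an early ER-phagy step, so a normal result won't exclude a later block.

For clearance itself, try myo5Δ or osh2Δ osh3Δ, which remain assayable at 16 h with ordinary ER markers. They test the pathway without testing END3. Skip rvs167Δ, which blocks endocytosis but leaves ER-phagy working.

Keep your overnight experiment if the W303 knockouts survive. If they don't, pair acute depletion with clearance measurements in the milder mutants.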